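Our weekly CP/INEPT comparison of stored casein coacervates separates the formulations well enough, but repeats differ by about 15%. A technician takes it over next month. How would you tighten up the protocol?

I'd first spend two days finding where the 15% comes from, though it is respectable for wet coacervates. Measure one stable, aged rotor five times untouched, five times with reinsertion and retuning, and then five separately packed rotors from the same batch. That separates noise, setup and packing. If all three are tight, the variation lies between batches. My bet is packing and water content.

For preparation, fix the pH, calcium concentration, storage temperature, centrifugation force and time, and how supernatant is removed. Store single-use aliquots, spin them into rotors with sealed inserts, and keep fill mass within about 3%. Weigh before and after each run, and measure dry matter on a spare aliquot. Fix the time out of the fridge too, because casein association depends on temperature and recovers slowly after chilling.

Give the technician one locked parameter set with the same spinning rate, calibrated sample temperature, gain, recycle delay and contact time. A ramped 1 ms contact and 15 minutes of equilibration are reasonable, but keep your current values if they work, so old data stay comparable. Start each session by checking pulses and the CP match on glycine, and retune for every sample. Interleave CP and INEPT in short blocks so drift affects both, aiming for signal-to-noise above 50 in the weaker spectrum.

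Process by script with fixed baseline treatment and integration windows, avoiding lipid or sugar peaks. Log both integrals as well as their ratio, so a bad result can be traced. If one signal is very weak, CP divided by the sum of both is a better behaved index.

Put this on a one-page checklist with repeat rules, such as sample mass loss above 2% or glycine intensity off by more than 5%. Before handover, each of you should independently pack and run the same three samples. Agreement within about 10% is a sensible target, and if packing scatter persists, averaging duplicate rotors will get you close.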